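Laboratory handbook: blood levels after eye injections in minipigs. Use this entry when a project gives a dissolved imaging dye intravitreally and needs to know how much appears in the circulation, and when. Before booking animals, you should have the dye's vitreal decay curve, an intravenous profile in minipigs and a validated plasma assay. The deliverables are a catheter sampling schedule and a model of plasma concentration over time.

1. Fix the vitreal rate, k1 = ln(2)/half-life, and the intravenous parameters. Left free, they could absorb a delay and hide it.

2. Simulate direct entry, feeding k1 times the vitreal amount A into plasma. Some compounds do peak well inside one vitreal half-life.

3. Also simulate a transit pool B, with dB/dt = k1·A − k2·B and plasma input k2·B. Try k2 = k1/3, k1 and 3·k1. Dye that has left the vitreous may take nearly as long again to reach blood, so a peak expected at 2 hours can come at 10–24.

4. Draw blood at close intervals from the first hour through three vitreal half-lives, then less often until six. This brackets either peak. If the first draw is highest, the peak may have preceded it.

5. Confirm dose proportionality and fit a common k2 to these samples, because neither earlier dataset contains it.

6. Overlay both models on your measurements, since support for transit is thin and inconsistent across labs. Judge by shape, as their total areas are identical. Keep direct entry if k2 greatly exceeds k1.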